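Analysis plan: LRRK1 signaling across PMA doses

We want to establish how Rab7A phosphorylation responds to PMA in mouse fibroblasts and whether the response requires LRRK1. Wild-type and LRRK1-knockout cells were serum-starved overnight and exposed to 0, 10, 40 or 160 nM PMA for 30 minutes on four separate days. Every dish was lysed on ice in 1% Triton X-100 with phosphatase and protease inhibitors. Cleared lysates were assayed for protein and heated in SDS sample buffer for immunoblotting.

The existing lysates are suitable, and the analysis will follow standard practice. Triton causes trouble when LRRK1 is immunoprecipitated and then required to phosphorylate a substrate in a tube. In that setting, recovery looks normal but activity is low, and 0.3% CHAPS or 1% digitonin keeps the enzyme closer to recombinant activity.

These samples went directly into SDS sample buffer. The phosphate being measured was attached inside living cells, so nothing depends on LRRK1 working after lysis. Changing to a milder detergent would merely extract about half as much Rab7A. All dishes also shared one buffer, so the detergent does not confound comparisons among them.

1. We will load equal amounts of protein, keeping all samples from one day on one gel so that doses and genotypes share transfer conditions.
2. We will probe for Rab7A phospho-Ser72, total Rab7A, LRRK1 and a loading control. The LRRK1 blot will confirm the identity of the knockout samples.
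3. We will use a lysate dilution series to establish the linear range, then quantify unsaturated bands after subtracting local background.
4. We will divide phospho-Rab7A by total Rab7A in each lane. We will not divide by LRRK1 signal, because the endpoint is substrate phosphorylation in the cell.
5. We will subtract the matching untreated ratio from each treated ratio and plot the change against dose, showing each day as one biological replicate.
6. We will model the lane ratios with genotype, dose and their interaction, including day as a block, and report differences with confidence intervals.

An increase in wild-type cells that is absent from knockout cells will be read as an LRRK1-dependent response. Any increase that persists in the knockout will be reported as independent of LRRK1. Neither conclusion requires a new harvest or a detergent pilot.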